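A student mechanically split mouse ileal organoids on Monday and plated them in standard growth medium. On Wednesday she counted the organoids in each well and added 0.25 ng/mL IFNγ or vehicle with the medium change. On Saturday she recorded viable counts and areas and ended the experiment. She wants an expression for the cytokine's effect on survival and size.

The final count equals the pretreatment count multiplied by the surviving fraction. An extra loss factor would enter if IFNγ reached fragments within minutes of breakage, when it impairs establishment. Here, Monday to Wednesday provides two days of recovery, well beyond the 90 minutes that suffices. Three days of exposure also falls short of the five that can deplete stem cells.

The ordinary comparison therefore holds. Calculate survival = Saturday count / Wednesday count for each well, then divide the treated mean by the vehicle mean. For size, take the corresponding ratio of mean areas.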